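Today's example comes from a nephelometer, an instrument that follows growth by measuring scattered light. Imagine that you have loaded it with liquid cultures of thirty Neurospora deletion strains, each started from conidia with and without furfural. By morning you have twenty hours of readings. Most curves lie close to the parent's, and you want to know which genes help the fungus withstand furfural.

Keep all thirty for now. A mutant can match its parent in liquid yet struggle on agar, perhaps because early scattering, like optical density, says little about sustained hyphal extension. Run both formats in triplicate at zero, moderate and strong doses, calibrating around 30 and 60 mM. Score germination, lag and extension separately. Follow colonies for days, then divide each strain's treated extension rate by its untreated rate. A ratio reproducibly below the parent's means sensitivity. Discard only strains that look normal in both formats. Evidence on how often liquid misses mutants is thin, so compare your two lists.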